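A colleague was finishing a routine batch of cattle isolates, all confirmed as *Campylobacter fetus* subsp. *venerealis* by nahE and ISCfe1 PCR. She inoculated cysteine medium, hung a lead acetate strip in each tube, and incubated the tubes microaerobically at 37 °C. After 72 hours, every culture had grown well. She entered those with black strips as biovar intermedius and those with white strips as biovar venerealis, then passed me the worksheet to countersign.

I can accept the intermedius entries, provided an uninoculated control stayed white. The other entries should say "pending". About a fifth of intermedius isolates have not yet blackened the strip at 72 hours, and good growth does not rule out slow H₂S production.

She should keep the negative tubes under the same conditions until day five and read them again. They belong in a sealed container with the uninoculated control, since contamination could imitate a late reaction. Any that blacken are intermedius, and this second look recovers most of the slow producers.

Isolates that remain negative need the L-cysteine transporter PCR, in which 714 bp indicates intermedius and 310 bp indicates venerealis. If PCR says intermedius, she should favour it and report both findings. Without PCR, the entry becomes "presumptive biovar venerealis".

Support for the longer incubation is still limited, so comparing both readings with PCR in our own lab is worthwhile. Each report should state the method and incubation time. The infections can be reported today, because both biovars cause bovine genital campylobacteriosis.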